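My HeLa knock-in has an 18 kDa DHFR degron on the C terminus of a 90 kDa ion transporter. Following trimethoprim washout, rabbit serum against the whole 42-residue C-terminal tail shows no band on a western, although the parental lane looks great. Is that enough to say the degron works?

No. Tagging that end can erase all binding by a tail serum, even with all 42 residues intact on a denaturing gel. Your transporter might still be there.

Run parental and tagged cells with and without trimethoprim, and probe duplicate blots with your serum and an antibody against a distant region. Trust an antibody only if it detects the fusion, near 108 kDa, with trimethoprim present. Nobody knows how often tail sera fail, so yours may pass. Claim depletion only when that demonstrated band falls after washout.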